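Anyone testing rats after spinal injury would naturally assume that an animal dropping straight off a rotating rod cannot hold on. Many simply make no attempt. Because the score depends on cooperation as well as strength, it understates recovery. In general, a measurement with a hidden second hurdle turns some true positives into zeros.

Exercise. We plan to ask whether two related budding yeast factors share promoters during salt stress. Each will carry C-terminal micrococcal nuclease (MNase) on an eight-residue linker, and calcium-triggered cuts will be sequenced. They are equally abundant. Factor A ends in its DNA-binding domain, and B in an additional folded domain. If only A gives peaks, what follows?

Solution. There is a second hurdle here too, since a bound factor scores only when its nuclease meets DNA. B may resemble the able rat that registers zero: it could occupy every promoter while its extra domain holds MNase clear. Calling the promoters specific to A would risk understating the overlap. The result supports binding by A and leaves B undecided.

Unlike a reluctant rat, a construct won't improve with a rest and another try. Cutting a linker from about 33 residues to eight can eliminate cleavage, probably for want of reach, without necessarily adding detail. Remake both fusions with the longer linker, including its 3×FLAG epitope, and use the choice of terminus to seek orientation. Compare sites at about 30 seconds, counting late peaks with poor motifs only after independent validation.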